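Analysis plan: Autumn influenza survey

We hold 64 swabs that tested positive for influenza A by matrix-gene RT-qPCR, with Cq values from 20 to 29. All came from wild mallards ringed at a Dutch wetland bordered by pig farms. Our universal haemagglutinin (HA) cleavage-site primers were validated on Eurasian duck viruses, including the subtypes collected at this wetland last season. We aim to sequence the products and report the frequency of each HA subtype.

We will use the universal primers as they stand. Such primers can miss most samples, including strong ones, when carried from birds to divergent lineages such as those of European pigs, and pooled lineage-specific pairs are then warranted. Our swabs come from ducks, whose local viruses the validation covered. The neighbouring farms do not change that.

We will amplify with positive and negative controls, sequence the products and assign subtypes against avian references. Frequencies will be reported with confidence intervals, and untyped swabs will be listed with their Cq values.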